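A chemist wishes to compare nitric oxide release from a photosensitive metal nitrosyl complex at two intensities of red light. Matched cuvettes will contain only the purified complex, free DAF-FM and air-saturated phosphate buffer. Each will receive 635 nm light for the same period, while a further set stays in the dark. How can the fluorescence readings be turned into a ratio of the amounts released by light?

Begin with what produces the signal. Released NO reacts in aerated solution to convert DAF-FM into a brighter product. With dye in excess and readings in the linear range, fluorescence is approximately F = B + k(D + L). Here B is background, D is NO released in darkness, L is additional NO released by light, and k is the assay's sensitivity.

If the dye were inside hTERT-RPE cells, fuel would have to enter this description. Their light response is positive with pyruvate, absent without substrate and negative with succinate, through a mechanism still to be identified. One would then default to 8 mM sodium pyruvate.

These cuvettes hold nothing that metabolizes, and they share one buffer, so no fuel term is needed. The dark reading is B + kD, and subtracting it leaves kL. Dividing two such differences cancels k:

L(high) / L(low) = [F(high) − F(dark)] / [F(low) − F(dark)].

Use the usual dye-only and complex-only blanks to correct for light-induced background changes, and check linearity with standards. Then keep the phosphate buffer as planned and report this ratio.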